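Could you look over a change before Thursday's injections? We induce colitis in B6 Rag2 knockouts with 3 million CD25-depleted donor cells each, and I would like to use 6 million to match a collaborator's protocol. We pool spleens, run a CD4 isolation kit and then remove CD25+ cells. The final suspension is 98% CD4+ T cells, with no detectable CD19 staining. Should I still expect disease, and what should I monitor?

Yes, expect colitis and go ahead with 6 million. Doubling the dose can prevent disease when the inoculum is CD25-depleted whole spleen, because a large conventional CD4 pool, B cells and residual Foxp3+ cells together restore regulation. Your preparation is purified CD4 cells, so the necessary B cells are missing, and Rag2 knockouts supply none. Such transfers remain colitogenic at 6–10 million cells.

Count viable cells, inject as usual, follow weight and stool consistency under your approved humane endpoints, and score the colons at your normal time.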